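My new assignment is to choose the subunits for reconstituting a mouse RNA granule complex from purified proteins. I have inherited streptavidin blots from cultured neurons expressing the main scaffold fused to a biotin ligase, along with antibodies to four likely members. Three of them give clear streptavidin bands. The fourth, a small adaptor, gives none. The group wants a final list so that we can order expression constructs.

Most people would order the scaffold and the three labeled proteins and drop the adaptor. That assumes every nearby protein takes up biotin about equally well. In fact, band strength goes roughly as local amount × proximity factor × ability to accept biotin, and the final factor can override the others. I could spend months assembling a complex that lacks a central piece.

First I will find out whether any ligase fusion has ever labeled this adaptor well. If so, its absence here carries more weight. If not, I have no assurance that it could have appeared.

Next I will run a ligase-only control to mark background, including the naturally biotinylated carboxylases. I will cut a wide blot of the scaffold sample into strips, probe them with streptavidin or antibodies, and line them up again. That tells me whether the adaptor is present but unlabeled, or hidden under another band.

The decisive step is to put the ligase on the adaptor. I must not discard that construct just because its own band is weak, since a reluctant substrate can stay faint with the enzyme attached. I will judge it by whether it reaches granules and labels other proteins above background. If it labels nothing, I will check expression, enzyme activity and biotin supply.

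Then I will read the two directions together. A strong scaffold band, with little signal on either the tagged or the native adaptor, would mean a neighbor that is probably a poor substrate, and it goes on the order. Good self-labeling would send me to examine tag position and abundance. Blanks both ways would settle nothing, so I would plan assemblies with and without it.

I cannot predict poor labeling for this protein from examples in other species. Even a positive result shows only proximity, so binding remains something to test with the purified proteins.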